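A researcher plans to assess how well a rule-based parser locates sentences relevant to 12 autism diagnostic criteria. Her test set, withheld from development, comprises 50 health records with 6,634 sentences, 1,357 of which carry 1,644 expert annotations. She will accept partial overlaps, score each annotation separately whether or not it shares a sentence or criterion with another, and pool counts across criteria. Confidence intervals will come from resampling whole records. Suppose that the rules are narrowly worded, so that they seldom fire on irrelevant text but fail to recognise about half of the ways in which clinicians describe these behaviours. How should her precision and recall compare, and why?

It helps to put rough counts on both kinds of error. If the phrasings the rules miss are about as common as those they recognise, the parser will find around 820 of the 1,644 annotations. There are also 5,277 unannotated sentences on which it could fire wrongly. Taking 1% to 3% as an illustration of "seldom" gives about 50 to 160 false positives and a precision of roughly 84% to 94%. For precision to fall to 50%, it would need about 820 false positives, equivalent to firing on one irrelevant sentence in six, which narrow rules should not approach.

I did wonder whether scoring each annotation separately undersells the parser, since it could locate a relevant sentence yet be penalised for missing a second annotation within it. There is little room for that, though. The annotations exceed the annotated sentences by only 287, an average of 1.2 per sentence. Even if all 820 hits fell in different sentences, sentence-level recall would be about 60%, against 50% per annotation. That is the most favourable case, and the real gap should be smaller because some hits will share a sentence. It would not reverse the comparison.

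Missing half of the phrasings also need not mean missing half of the occurrences. If the rules cover the commonest wordings, recall will be somewhat higher, and pooling gives frequent criteria the most influence. Clinical descriptions of behaviour are varied enough that I would still expect many misses.

She should find precision clearly higher than recall, with precision high and recall somewhere around one half. Narrow rules are usually right when they fire, but every unrecognised description becomes a false negative. Her scoring plan will show that pattern fairly.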